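When something is missing after a digestion or purification, the procedure may have taken it. Two things I've been reading make this point.

Macrophages detached by lengthy, warm Accutase treatment stain less brightly for the surface protein CD11b. The enzymes probably clip it while cutting the cells free, and its abundance is underestimated.

Formate hydrogenlyase, a bacterial enzyme complex, comes through oxygen-free purification under some hydrogen with excellent hydrogenase activity but barely any of its loosest subunit, possibly because hydrogen weakens the attachment. Both procedures succeed by their usual measure while a fragile part disappears.

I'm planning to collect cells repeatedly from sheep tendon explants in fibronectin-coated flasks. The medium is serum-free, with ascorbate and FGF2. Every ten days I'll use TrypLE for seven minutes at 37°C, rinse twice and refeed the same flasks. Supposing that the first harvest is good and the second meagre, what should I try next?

More growth factor is tempting. But a good first harvest, like good hydrogenase activity, says nothing about what else was lost. My coating meets the enzyme just as CD11b does, and the medium has no serum to make up for it. A low count could therefore understate what the tendon still offers. Those other cases are handled by changing the procedure, whereas my missing protein can simply be added again.

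In serum-free heart explants, brief TrypLE harvesting can leave emerging cells unable to hold on, probably through loss of fibronectin. For tendon I can only suspect this. I'll look for bare plastic and aggregates beside the pieces, then give half the flasks 10 µg/mL fibronectin in saline for 30 minutes before feeding. If adhesion is the trouble, their cells should flatten and advance while the others lag. In that case I'll reapply it after every collection, once the enzyme is rinsed out.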